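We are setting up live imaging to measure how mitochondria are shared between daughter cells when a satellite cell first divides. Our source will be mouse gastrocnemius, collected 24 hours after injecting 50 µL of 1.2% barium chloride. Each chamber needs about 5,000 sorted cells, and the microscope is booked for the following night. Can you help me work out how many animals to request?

Settle the injection volume first, because it affects both yield and when division happens. In tibialis anterior, 50 µL kills most satellite cells and delays the survivors, although regeneration eventually succeeds. You could end up filming sparse chambers before anything divides. There, 10 µL is preferable, though it still costs about half the cells.

Gastrocnemius is larger and its best volume is uncertain. Start with 10 µL, compare 24-hour counts with uninjured muscle, and check injury coverage on sections. Muscles per chamber will be 5,000 divided by your low-end yield, rounded up.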